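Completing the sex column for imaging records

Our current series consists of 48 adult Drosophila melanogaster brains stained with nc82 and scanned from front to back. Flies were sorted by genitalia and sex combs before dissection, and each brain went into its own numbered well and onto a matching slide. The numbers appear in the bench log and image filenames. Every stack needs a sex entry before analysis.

When sex must be inferred from a brain alone, relying on glomeruli overlooks the stronger differences in the protocerebral arch, ring and junction. These flies were sexed intact and tracked individually, so the usual transfer of records is sufficient.

1. Match each filename to its well number, because that links the image to the animal.
2. Copy the sex recorded at sorting, because genitalia and sex combs identify it reliably.
3. Check for missing or repeated numbers, because clerical slips are the main remaining risk. Then release the stacks for analysis.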